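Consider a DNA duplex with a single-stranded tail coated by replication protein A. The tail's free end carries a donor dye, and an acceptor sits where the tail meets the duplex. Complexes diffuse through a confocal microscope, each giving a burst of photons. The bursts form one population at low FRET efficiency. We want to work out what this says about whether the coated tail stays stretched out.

First, repeat the measurement with acceptors about four and eight base pairs into the duplex, leaving the donor alone. The reason follows from the signal. Corrected photon counts give E = acceptor/(acceptor + donor) = 1/[1 + (r/R0)^6], where R0 is the Förster radius and r is dye separation. Low E therefore only places the tip outside a sphere around one acceptor, which permits contact elsewhere. Moving four or five base pairs carries that sphere about 1.5 nm along and nearly halfway around the helix. Compare high-efficiency bursts across constructs, with bare-DNA references, before inferring extension.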